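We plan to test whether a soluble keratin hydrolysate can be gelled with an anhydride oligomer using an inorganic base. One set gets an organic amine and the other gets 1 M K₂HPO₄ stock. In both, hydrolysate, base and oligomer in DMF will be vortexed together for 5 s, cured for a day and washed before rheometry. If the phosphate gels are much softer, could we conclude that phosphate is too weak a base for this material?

Best answer: Identical handling doesn't ensure that both sets are equally well mixed when they start to react. If one additive briefly drives the polymer out of solution, curing can capture that condition. The comparison then measures solubility during mixing as well as the chemistry you intended.

Gelatin peptides have this problem with concentrated K₂HPO₄. A white precipitate appears, probably from local salting out, and one-step mixing yields weak, uneven gels, although the same phosphate can give gels broadly comparable to those made with organic base. Keratin may behave differently, but until you check, softness wouldn't establish inadequate basicity, and you might abandon a workable base.

With gelatin, the answer is to let the precipitate redissolve before introducing oligomer, so try that. Add one volume of phosphate to four of hydrolysate, keeping your final concentrations unchanged, and mix thoroughly for at least 30 s. Confirm that any cloudiness vanishes completely, since that isn't assured for keratin. Then add an equal volume of oligomer, vortex for 5 s and cast. Avoid saving the phosphate for last, which would leave any precipitate dissolving mid-reaction. Run this beside your two original sets: if mixing is responsible, the gels from the clear premix should recover stiffness.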